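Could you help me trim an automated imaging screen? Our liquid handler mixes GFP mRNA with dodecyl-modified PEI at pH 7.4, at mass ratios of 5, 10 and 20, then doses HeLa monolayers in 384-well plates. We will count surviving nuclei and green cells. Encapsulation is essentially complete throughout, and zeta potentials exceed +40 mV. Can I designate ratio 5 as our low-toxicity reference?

Readings like yours arise once the polymer has bound the RNA, which can happen well before there is enough to keep particles apart. Ratio 5 could therefore contain clumps that probably sink, giving your greenest cells and fewest survivors. Before designating a reference, run light scattering on all three mixtures after the robot's real waiting time. If one approaches a micron, prepare it again at pH 5.4 with identical amounts, adding buffer-only and polymer-only wells. If diameter drops and nuclear counts recover, suspect aggregation and choose a dispersed, well-tolerated ratio instead.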